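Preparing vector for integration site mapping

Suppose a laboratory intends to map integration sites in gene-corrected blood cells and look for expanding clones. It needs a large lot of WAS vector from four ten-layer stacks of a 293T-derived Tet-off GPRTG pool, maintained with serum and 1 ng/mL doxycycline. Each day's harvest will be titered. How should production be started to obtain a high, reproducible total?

Seed 2 × 10⁴ cells/cm² and allow 96 hours of growth in the doxycycline medium. Then drain each stack and refill it directly with drug-free medium, without rinsing. Change the medium daily, discard the 24-hour collection, and keep the harvests from 48 hours onward. Total yield is the sum of each harvest's infectious titer multiplied by its volume.

A rinse seems sensible because doxycycline represses production. For this pool in stacks, however, medium changes are sufficient for induction, and rinsing gives a smaller total that varies more between cultures. Cell detachment and exhaustion after abrupt induction are both possible explanations, though neither has been demonstrated.

Drain-and-refill does not transfer automatically to a fixed bed, where replacing the vessel volume acts as a wash. The modest evidence available favors that exchange for about three harvests, but favors perfusion alone for a week of collection.

For the mapping lot, all four stacks should go straight from draining to fresh medium.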